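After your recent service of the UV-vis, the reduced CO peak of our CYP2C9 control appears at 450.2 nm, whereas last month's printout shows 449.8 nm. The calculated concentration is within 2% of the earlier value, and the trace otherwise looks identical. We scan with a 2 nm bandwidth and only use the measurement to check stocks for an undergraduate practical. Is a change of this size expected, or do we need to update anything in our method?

Yes, a change of that size is expected, and you don't need to update your method. A 0.4 nm shift is small for such a broad peak scanned at a 2 nm bandwidth, and can come from wavelength recalibration during the service or slight noise moving the reported maximum. Agreement within 2% is also well within the normal repeatability of the assay.

Keep using the same settings and extinction coefficient. Just note the service date in your log and keep the new trace as your reference for future stock checks.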